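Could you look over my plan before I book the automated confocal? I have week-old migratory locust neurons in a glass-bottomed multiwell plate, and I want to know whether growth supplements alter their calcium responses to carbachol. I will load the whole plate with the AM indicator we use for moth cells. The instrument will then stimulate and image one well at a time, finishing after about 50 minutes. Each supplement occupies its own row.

Use Cal-520 AM, and spend your first booking confirming that the last well reports calcium as well as the first. Locust neurons in culture rapidly sequester and export several widely used AM indicators, whatever microscope you use. Your later rows could lose their signal while waiting, which would resemble a supplement effect.

1. Rinse for 10 minutes in L15 containing 10 mM HEPES at pH 7.3, then incubate in that medium with 8 µM dye at 30 °C for 90 minutes.
2. Include wells with the moth indicator. Loss rates are not established, so each dye needs a direct test.
3. Inspect the images. Bright specks suggest trapped dye, while dimming in wells that have had no illumination suggests export.
4. Dispense the ionophore calcimycin to 5 µM in some wells immediately and in others at 50 minutes. It needs no receptors, so a smaller late rise suggests poor retention. In that case, load smaller batches.

For the real experiment, spread the supplements across the reading order and scale each response to a final calcimycin peak.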